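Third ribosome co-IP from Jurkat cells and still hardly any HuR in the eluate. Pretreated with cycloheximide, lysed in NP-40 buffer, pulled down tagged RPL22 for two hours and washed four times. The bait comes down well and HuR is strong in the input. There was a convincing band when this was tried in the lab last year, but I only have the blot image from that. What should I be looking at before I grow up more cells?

I'd look first at RNA integrity. HuR mostly binds 3' UTRs, so it comes down with ribosomes largely through the mRNA between them. A few nicks will release it while leaving bait recovery and input looking perfect.

These are the causes I'd consider, in order:

1. The mRNA is being cut. Add fresh RNase inhibitor at 100 to 200 U/ml with 1 mM DTT, wash away serum thoroughly, keep everything cold and shorten binding to an hour.
2. The buffer is disrupting the complex. Standard NP-40 recipes often contain EDTA and no magnesium, so tagged RPL22 can come down without mRNA. Use 20 mM Tris pH 7.5, 100 mM KCl, 10 mM MgCl2, 0.5% NP-40, 100 µg/ml cycloheximide and EDTA-free protease inhibitors. Keep magnesium and cycloheximide in the washes, and do three quick ones at no more than 150 mM salt.
3. Little HuR is on translating mRNA. It is mostly nuclear, so a strong input can mislead if nuclei leaked. Harvest at around 0.5 million cells per ml and check a cytoplasmic fraction. Last year's cells may also have been stimulated, which can move HuR into the cytoplasm, so ask whoever ran it.
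4. The pretreatment is too harsh. Long, high-dose cycloheximide, such as 200 µg/ml for an hour, can hold ribosomes on mRNA yet lose partners that need active translation. This may not apply to HuR in Jurkats, but keep to 100 µg/ml for no more than 15 minutes. If yours was harsher, blot treated and untreated cells for phosphorylated and total eIF2α to check for initiation arrest.

Before growing anything, reprobe your eluate blot for RPS6. Bait without RPS6 points to split ribosomes or free tagged RPL22. If you have leftover lysate, run its RNA too. Degraded rRNA supports the first cause, although intact rRNA doesn't exclude nicked mRNA. Also check last year's image for a negative control, since HuR can stick to beads.

Next time, split one lysate in the revised buffer into protected and RNase A-treated halves, with untagged cells alongside. Load most of each eluate against 1% input, as only a small share of HuR is likely to come down. A band that disappears with RNase confirms the RNA bridge. If there is still nothing, crosslink cells with 0.1 to 0.3% formaldehyde for ten minutes and quench with glycine before lysis.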